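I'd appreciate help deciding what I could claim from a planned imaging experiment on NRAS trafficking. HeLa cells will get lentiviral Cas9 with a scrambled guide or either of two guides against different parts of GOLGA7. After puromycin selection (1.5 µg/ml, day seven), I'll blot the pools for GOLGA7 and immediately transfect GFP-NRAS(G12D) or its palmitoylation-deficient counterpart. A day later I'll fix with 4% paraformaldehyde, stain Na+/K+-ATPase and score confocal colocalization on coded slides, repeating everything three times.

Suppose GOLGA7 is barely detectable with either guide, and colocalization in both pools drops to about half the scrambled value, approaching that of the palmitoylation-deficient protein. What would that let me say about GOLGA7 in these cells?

Cas9 cuts where its roughly 20-base guide pairs with DNA beside a PAM, and it can tolerate a few mismatches. Either guide might therefore damage another gene, but those sites are determined by its sequence. Two guides against different parts of GOLGA7 should have essentially unrelated off-target sites. For such damage to explain your result, each would have to hit a separate gene needed for NRAS localization, in much of its pool, with about the same effect. That is very unlikely, and using pools also avoids the peculiarities of individual clones. Loss of GOLGA7, confirmed by your blot, is the convincing common cause.

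Na+/K+-ATPase marks the plasma membrane, while the palmitoylation-deficient protein shows what your score looks like when NRAS largely fails to accumulate there. Approaching that value with both guides, on coded slides across three repeats, would represent a substantial defect. Report it as a halving of the colocalization score, since that score is not proportional to the number of molecules at the membrane.

You could say that GOLGA7 is required for efficient plasma membrane localization of GFP-NRAS(G12D) in HeLa cells, and that its loss reduces localization nearly to the level of the palmitoylation-deficient protein. Whether GOLGA7 acts on palmitoylation itself or on subsequent transport is a separate mechanistic question, and your localization claim stands either way.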